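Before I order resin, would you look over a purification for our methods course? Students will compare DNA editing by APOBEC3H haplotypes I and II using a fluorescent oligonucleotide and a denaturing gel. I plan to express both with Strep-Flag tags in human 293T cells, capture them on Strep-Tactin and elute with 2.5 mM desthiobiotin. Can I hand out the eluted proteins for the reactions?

Yes, you can. The preparation that causes trouble is haplotype I made in Sf9 insect cells with a glutathione S-transferase tag. It is active on glutathione beads but shows no detectable activity once eluted, so it is assayed on fresh beads. Yours are Strep-Flag proteins from 293T cells, and both haplotypes made that way are active after release from Strep-Tactin with 2.5 mM desthiobiotin.

What you should allow for is yield. Haplotype I accumulates to lower levels in 293T cells, so equal volumes of eluate would give students less of it and make it seem the poorer catalyst. Concentrate haplotype I and supply the two at the same protein concentration. At equal amounts, their activities are similar.

The class can then follow the normal procedure, incubating each enzyme with the single-stranded oligonucleotide, cutting edited strands with uracil DNA glycosylase and mild alkali, and comparing the shorter bands. Order the Strep-Tactin and elute as you intended.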